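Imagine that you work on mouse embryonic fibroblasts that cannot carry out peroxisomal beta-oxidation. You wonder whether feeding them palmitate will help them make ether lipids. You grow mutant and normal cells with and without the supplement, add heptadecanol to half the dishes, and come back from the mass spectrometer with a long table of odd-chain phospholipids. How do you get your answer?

Ether lipids with different head groups can respond differently to palmitate. In HeLa cells with this defect, phosphatidylethanolamine (PE) labeling recovers almost entirely, yet phosphatidylcholine (PC) labeling stays put. In normal HeLa cells, ether PC labeling falls sharply. Add the classes together, and you dilute the recovery while lowering your benchmark.

So take PE(O-39:7), normalized to its class standard and protein, and subtract the unlabeled dish. Ask whether palmitate raises it in your mutant, and compare with normal cells, fed and unfed. Show PC(O-37:4) separately. Mouse cells may differ, so examine both.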